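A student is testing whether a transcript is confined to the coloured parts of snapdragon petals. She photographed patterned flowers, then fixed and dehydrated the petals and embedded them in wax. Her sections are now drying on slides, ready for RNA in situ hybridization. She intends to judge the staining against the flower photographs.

**What is her best record of the pattern?**
Probably the sections themselves. Magenta anthocyanins and yellow aurones can survive embedding, disappearing only during dewaxing and later processing. This observation is qualitative, so she should inspect her own slides.

**What should she do next?**
She should photograph each section in brightfield before removing the wax, then rephotograph it after hybridization and align the images by anatomy.

**Why are the flower photographs insufficient?**
A curved petal maps poorly onto a shrunken slice. Paired section images show pigment and transcript in the same cells.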